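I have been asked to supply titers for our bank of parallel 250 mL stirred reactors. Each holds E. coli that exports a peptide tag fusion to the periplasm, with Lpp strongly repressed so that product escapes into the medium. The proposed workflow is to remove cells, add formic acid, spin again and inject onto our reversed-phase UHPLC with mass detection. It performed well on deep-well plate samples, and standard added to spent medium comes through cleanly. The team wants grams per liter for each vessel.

A better detector cannot see product lost before injection. Strongly depleted reactor cells shed outer membrane vesicles, which probably shield peptide from acid extraction, so I could miss nearly everything. Free standard cannot test that, and plate results may not transfer. Enclosure is only an inference, so I will check our own samples. I will heat untreated supernatant in SDS buffer and run Tricine gels alongside purified standards. Band micrograms divided by microliters of original supernatant gives g/L. I will trust the UHPLC only once it matches on early, middle and late reactor samples.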